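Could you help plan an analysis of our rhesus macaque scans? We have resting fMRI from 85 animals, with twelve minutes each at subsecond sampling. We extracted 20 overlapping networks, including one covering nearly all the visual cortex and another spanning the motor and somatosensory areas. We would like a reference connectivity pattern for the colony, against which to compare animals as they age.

Nearly all your visual cortex shares one time course. Such merging of distinct signals can create false edges that vary between animals. Try stochastic PROFUMO at 25, 100 and 150 modes. In large human cohorts, bigger fits keep broad networks and add overlapping subcomponents, making connectivity sparser and far more consistent.

That benefit is unestablished for macaques or small samples. First count the non-empty, non-artefactual modes in the group and each animal, since classic PROFUMO can keep just 40 or so and upgrading may not help. Then compare how well Fisher-transformed partial correlations agree between animals at each size.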